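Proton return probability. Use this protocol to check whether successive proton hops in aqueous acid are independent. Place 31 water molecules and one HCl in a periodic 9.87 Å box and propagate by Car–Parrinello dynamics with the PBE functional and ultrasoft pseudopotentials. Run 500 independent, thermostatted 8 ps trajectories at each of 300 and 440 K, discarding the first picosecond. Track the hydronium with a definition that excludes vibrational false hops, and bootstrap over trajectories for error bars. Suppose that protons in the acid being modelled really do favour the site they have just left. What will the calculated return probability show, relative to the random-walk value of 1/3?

Your reference of 1/3 assumes that hydronium chooses equally among three hydrogen-bonded neighbours, so the question is whether anything in the setup could erase a real preference or imitate one.

The hop definition does more than remove noise, since it decides which returns count. Unfiltered rattling would inflate the probability, while a rule that deleted every reversal would remove the effect itself. Excluding only vibrational false hops, as you specify, leaves completed returns countable.

PBE also overstructures water and lowers proton-transfer barriers, while the fictitious electron mass and thermostat perturb the timing. Sluggish rearrangement at 300 K probably exaggerates the memory of the previous site. These effects can shift the magnitude appreciably, but to hide the preference they would have to scramble the local environment between hops, which is unlikely with ordinary settings. The 440 K runs show what happens in a more mobile liquid.

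Finally, chloride is more than a neutralising charge. One HCl in this box is about 1.7 M, so it and its periodic images can bias nearby hops. That is part of the acid you are modelling, however, and mainly limits extrapolation to infinite dilution. There is no obvious reason for it to cancel the return preference.

You should find a return probability above 1/3, probably at both temperatures and with a smaller excess at 440 K. Your 3.5 ns of retained dynamics per temperature should resolve a moderate excess, showing that successive hops are correlated. The exact value will depend on the functional and hop definition.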